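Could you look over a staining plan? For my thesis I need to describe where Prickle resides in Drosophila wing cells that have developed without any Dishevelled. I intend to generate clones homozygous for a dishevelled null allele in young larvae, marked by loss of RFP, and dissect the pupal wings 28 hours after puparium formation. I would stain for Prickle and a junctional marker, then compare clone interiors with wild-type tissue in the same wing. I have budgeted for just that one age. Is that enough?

Most people would fix at one age and compare the inside of the clone with normal tissue, and for your question that is the right experiment.

A single sample becomes misleading when Dishevelled is removed suddenly. Prickle then leaves junctions for the cytoplasm, and after protease cleavage it is back at membranes within an hour, although spotty and unpolarized. Null clones do not show this release. Anyone asking about the immediate consequences of removal therefore needs fast induction, an immediate fixation and another an hour later.

Your cells, however, will have been mutant for days, and you want to describe the state they settle into. A brief release after sudden removal has no bearing on that, so proceed as follows.

1. Induce the clones in young larvae, leaving time for them to grow and for inherited Dishevelled to be lost.
2. Collect white prepupae and age them for 28 hours at 25°C, so that all the wings are at the same stage.
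3. Fix and stain them together for Prickle and the junctional marker. Stain a few additional wings for Dishevelled to confirm that it is absent from the RFP-negative patches.
4. Image clones and wild-type tissue at the same junctional level, with identical settings and no saturated pixels.
5. Use the junctional marker to outline cells. Measure Prickle along those outlines, noting its orientation, and measure cytoplasmic signal in a circle of fixed size that avoids membranes.
6. Score clone borders separately, since a junction shared by mutant and normal cells contains protein from both. Take the wild-type reference well away from the clone, in a comparable part of the wing.
7. Average within each wing and treat wings as your replicates.

Report the result as the distribution of Prickle in tissue permanently lacking Dishevelled, and keep your single 28-hour time point.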